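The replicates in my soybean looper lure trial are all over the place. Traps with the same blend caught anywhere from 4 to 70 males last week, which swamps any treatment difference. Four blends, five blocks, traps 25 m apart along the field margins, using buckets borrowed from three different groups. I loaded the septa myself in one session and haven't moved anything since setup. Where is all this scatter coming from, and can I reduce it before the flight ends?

My best bet is the borrowed buckets, which may differ in design and carry old pheromone that inhibits males. Color may matter too, since corn earworm males seem to find brighter traps more easily at night, though loopers may differ. Position comes next, since unmoved traps keep any advantage from wind or nearby crop. Uneven septum loading is less likely.

Sort the catches by lender, bucket color and block today, then swap the best and worst buckets within each blend for two nights, leaving the lures at their stations. If counts follow the buckets, blame them. If not, swap the lures to separate loading from position.

If time is short, just install 20 new buckets of one model and color, each dedicated to one blend, 40 to 50 m apart if possible. Count and rotate within blocks every two or three nights until each blend has occupied every position. Analyze with a negative binomial model including block, position and date.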